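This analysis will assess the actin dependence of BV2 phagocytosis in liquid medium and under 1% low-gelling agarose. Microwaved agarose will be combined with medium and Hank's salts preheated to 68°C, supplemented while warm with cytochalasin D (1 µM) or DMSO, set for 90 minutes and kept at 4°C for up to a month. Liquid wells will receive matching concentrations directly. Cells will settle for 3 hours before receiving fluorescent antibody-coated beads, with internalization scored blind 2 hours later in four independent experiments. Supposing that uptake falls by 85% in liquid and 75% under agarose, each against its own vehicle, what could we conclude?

We would conclude that BV2 uptake of antibody-coated beads depends strongly on actin polymerization both in liquid and under agarose. The gap between 85% and 75% inhibition will not be taken as evidence that confinement protects phagocytosis or opens an actin-independent route.

Each reduction is measured against its own vehicle, so effects of the gel on bead access or baseline uptake are already accounted for. Adding the drug to warm agarose and storing it does raise the question of whether some activity is lost. However, cytochalasin D is a fairly robust small molecule, its exposure to heat is brief, and storage is cold. A 1% gel is almost entirely water, and 3 hours is ample for the drug to reach cells lying directly beneath it. Above all, a 75% fall would itself show that the gel delivers active drug. Any loss would weaken inhibition, so it could only make us understate actin dependence under agarose. It would have mattered if uptake there had been largely spared.

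A ten-point difference is also of a size that ordinary variation among four experiments could produce, and some residual uptake is expected at 1 µM, which need not stop all actin assembly. We will report both reductions with confidence intervals, using the experiment as the unit of replication, and state that most uptake requires actin polymerization in both settings.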